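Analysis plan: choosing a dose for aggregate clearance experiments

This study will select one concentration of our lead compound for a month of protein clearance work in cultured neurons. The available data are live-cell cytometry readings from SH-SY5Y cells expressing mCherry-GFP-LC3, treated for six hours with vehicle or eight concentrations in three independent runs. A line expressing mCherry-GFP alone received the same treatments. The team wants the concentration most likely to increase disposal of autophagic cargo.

Selection will rest on mCherry loss accompanying GFP loss. Their ratio cancels shared decreases and could favour a dose that delivers cargo without destroying it.

For each channel, we will compute R = (treated/vehicle in LC3 cells) / (treated/vehicle in cells without LC3), using same-plate medians. Autolysosome formation is 1 − R(GFP), and degradation is 1 − R(mCherry). Among doses where both exceed vehicle variation, the one with the greatest degradation will advance.

Because early mCherry loss is not seen in every laboratory, we will verify that it occurs here and that bafilomycin A1 largely prevents it.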